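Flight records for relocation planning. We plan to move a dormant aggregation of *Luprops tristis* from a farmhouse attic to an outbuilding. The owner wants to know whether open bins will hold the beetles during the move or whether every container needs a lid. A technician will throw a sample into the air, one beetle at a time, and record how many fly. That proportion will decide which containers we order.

Fully dormant *L. tristis* do not fly when thrown, yet leave a wet tile en masse, so throwing would wrongly approve open bins.

1. Stand an earthen tile in a plastic tray, clear of the walls, so beetles cannot climb straight out.
2. Half cover it with water, leaving an exposed platform.
3. Add 20 randomly collected beetles, to represent the aggregation.
4. Wait well beyond the slowest pilot takeoff, since no standard duration is established.
5. Report fliers out of those tested. Capable fliers may stay, so dissect before claiming muscle degeneration.

If any fly, order lids.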